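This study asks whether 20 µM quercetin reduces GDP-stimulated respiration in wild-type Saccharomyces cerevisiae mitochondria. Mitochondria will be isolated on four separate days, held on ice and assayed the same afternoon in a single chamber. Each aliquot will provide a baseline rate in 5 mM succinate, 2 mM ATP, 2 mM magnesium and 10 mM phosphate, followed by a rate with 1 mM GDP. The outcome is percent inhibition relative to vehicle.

The conventional analysis averages all traces in each arm, but a preparation's first GDP trace is not a replicate of the rest. It can reach about 2.3 times baseline, whereas later aliquots hold near 1.25 times for hours. Counting that fivefold larger increment among three controls would suggest nearly 60% inhibition by an inert compound. Randomization only changes which arm receives it.

We therefore prespecify the following for each preparation.

1. The first trace will be untreated and tabulated separately. All times since isolation will be logged.
2. Response will mean the GDP rate minus the same trace's baseline.
3. Vehicle traces will begin 15–30 minutes later and continue until two successive responses agree within established repeatability.
4. Quercetin and vehicle will then be interleaved in balanced order. Only this block will enter the calculation: inhibition = 100 × (1 − mean quercetin response / mean vehicle response).
5. A closing vehicle trace must confirm stability.

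Because the pattern is documented for only one strain in one laboratory, we will verify the plateau every day.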